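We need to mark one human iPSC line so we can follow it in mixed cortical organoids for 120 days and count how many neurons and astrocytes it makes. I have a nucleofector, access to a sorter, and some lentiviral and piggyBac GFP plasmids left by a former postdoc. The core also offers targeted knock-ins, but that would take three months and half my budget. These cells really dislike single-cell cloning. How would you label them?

I'd use piggyBac with a CAG-driven GFP and keep a sorted polyclonal pool, which avoids cloning and takes about a month. Sequence the inherited plasmid first and check that you have transposase. Avoid CMV and lentivirus, which often silence during differentiation. Nuclear H2B-GFP makes counting easiest.

Nucleofect about a million cells with 2 to 4 µg of transposon and 1 µg of transposase plasmid, recovering in 10 µM Y-27632 or CEPT. After 10 to 14 days, bulk sort moderately bright cells, repeating if negatives appear. Check karyotype and pluripotency, then bank.

PiggyBac can also silence, and unequal loss between neurons and astrocytes would bias your counts. Grow organoids from labeled cells alone alongside the mixtures, and measure the GFP-positive fraction of each cell type at days 30, 60 and 120. Use NeuN or HuC/D for neurons and SOX9 with S100B or AQP4 for astrocytes, remembering that radial glia share several astrocyte markers and astrocytes may still be sparse at day 120.

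I'd pay for an AAVS1 CAG knock-in only if those controls show substantial loss, and would ask the core for a selected pool.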